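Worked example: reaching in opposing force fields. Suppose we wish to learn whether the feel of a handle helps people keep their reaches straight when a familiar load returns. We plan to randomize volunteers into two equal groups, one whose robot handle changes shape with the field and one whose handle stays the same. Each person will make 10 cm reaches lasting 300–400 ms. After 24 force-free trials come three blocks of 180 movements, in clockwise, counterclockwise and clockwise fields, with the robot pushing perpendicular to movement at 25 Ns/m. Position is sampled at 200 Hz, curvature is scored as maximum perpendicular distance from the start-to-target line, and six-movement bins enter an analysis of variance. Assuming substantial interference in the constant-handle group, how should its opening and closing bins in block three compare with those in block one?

Maximum perpendicular distance responds to the sideways force left uncompensated, moderated by the arm's stiffness and feedback corrections. A 10 cm reach in 300–400 ms peaks at roughly 0.5 m/s, giving a load of around 12 N, enough for deviations of centimetres. At the start of block one, the participant expects no load. At the start of block three, the participant has learned to push clockwise against the counterclockwise field, so that compensation now adds to the robot's force. The initial mismatch can approach twice the original one.

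One possible concern is that a single maximum discards the rest of the path and can confuse an initial error with a late correction. To overturn this comparison, such corrections would have to rival the main displacement and differ systematically between blocks. Here both blocks use the same field and timing, and early errors are large bows in the same direction, which the maximum captures well. Path shape matters more for the small residual errors late in learning.

Stiffening the arm could also reduce deviation without any recall. However, it would have to offset a nearly doubled mismatch from the first reaches onward. It is more likely to develop after the first large errors and, together with rapid relearning within the six-movement bin, to shrink the difference. If interference were absent and the clockwise memory were fully available, block three would open near the low level at which block one ended, an easily distinguished result.

With substantial interference, the constant-handle group should therefore open block three with clearly greater deviation than it showed at the opening of block one, though probably less than double. Errors should then fall steeply, and 180 movements should bring the closing bins to about the same level as in block one, or slightly above it. The interference will appear mainly in the early bins, as a block-by-bin interaction.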